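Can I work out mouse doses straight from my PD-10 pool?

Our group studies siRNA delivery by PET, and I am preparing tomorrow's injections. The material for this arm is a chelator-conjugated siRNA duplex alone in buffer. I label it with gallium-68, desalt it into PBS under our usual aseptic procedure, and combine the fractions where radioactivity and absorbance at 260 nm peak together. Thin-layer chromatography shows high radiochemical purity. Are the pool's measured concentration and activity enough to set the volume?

Particles held together by charge between siRNA and a polycation can form micron-scale aggregates during PD-10 desalting into PBS. Those preparations need a pass through 0.22 µm PVDF, with the dose calculated from what comes through.

Your duplex has no polycation carrier, however. It is a dissolved molecule, so there are no such particles to clump, and the pool's values are the right ones. Divide the amount of siRNA each mouse needs by the pool concentration. Check the decay-corrected activity and allowed volume, keep your normal sterility precautions, and go ahead.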